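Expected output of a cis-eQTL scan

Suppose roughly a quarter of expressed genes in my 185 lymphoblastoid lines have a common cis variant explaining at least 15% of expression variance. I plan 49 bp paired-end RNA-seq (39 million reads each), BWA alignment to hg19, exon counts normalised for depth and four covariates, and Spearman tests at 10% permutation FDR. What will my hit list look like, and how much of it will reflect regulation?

Start with power. Roughly 13,000 expressed genes would give you about 3,250 with the stated effect. Explaining 15% of variance means a correlation near 0.39, or a z score a little above 5 in 185 lines. Allowing for the variants in each cis window, your threshold will probably be around 4 to 4.5, giving roughly 75–90% power at that effect size and more above it.

Depth could run short for some exons. If 20 million reads per line land in roughly 150,000 expressed exons, the average exceeds 100 reads, with counting noise near 10%. Expression is very uneven, though, and an exon with ten reads has about 30% noise. You will lose some weakly expressed genes, but most should be adequately measured.

Reference mapping bias could create false hits that permutation cannot detect, because it follows genotype. However, one SNP affects only the 49 read starts that overlap it, and most such reads still align. Losing a tenth of them, where they make up a quarter of an exon's reads, changes its count by only 2.5%, against tens of percent for typical detectable eQTLs. Serious losses should cluster at indels, dense polymorphisms, paralogues and HLA, probably accounting for a few percent of hits.

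Expect roughly 3,000–4,000 genes, depending on how many weaker effects you also catch, with lead variants concentrated near transcription starts and within genes. About a tenth will be statistical false positives, and roughly 85% should reflect real regulation, including splicing, although the lead variant will often only tag the causal one. Check single-exon hits overlapping variants before following them up.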